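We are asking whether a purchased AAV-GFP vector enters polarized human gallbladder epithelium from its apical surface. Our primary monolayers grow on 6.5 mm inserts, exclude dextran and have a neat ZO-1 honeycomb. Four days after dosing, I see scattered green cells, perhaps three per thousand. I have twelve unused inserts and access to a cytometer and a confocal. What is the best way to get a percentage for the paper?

Most people would dissociate the cultures for flow cytometry or count green cells in the top optical section. Both can mislead. Primary monolayers may carry unpolarized passengers whose normally basolateral receptors are open to the vector, while the sheet underneath passes every barrier test. Flow pools them with polarized cells, and the top section enriches for them. At your frequency, they could be all you are seeing.

1. Assign inserts to day four, earlier fixation times and a vector-free control. Save an apical wash from each.
2. Fix on the membrane, stain DNA, ZO-1 and E-cadherin, and support the coverslip with a spacer.
3. Choose fields beforehand. Scan from the filter to beyond the tallest cell in increments of 1 µm or finer.
4. With green hidden, map the monolayer, following local ripples in the filter.
5. Open XZ and YZ views through every green cell. This step matters most. Integrated cells join the common junctional belt and have nuclei among their neighbors'. Overlying cells sit above the belt with monolayer beneath. Log ambiguous cells and those at edges or gaps on their own.
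6. Compute 100 × integrated positives / all integrated cells. Show the overlying count, the all-cell percentage and the result with ambiguous cells included.
7. Aim for 100 integrated positives, giving roughly ±20% relative counting precision. If you find none among N integrated cells, give 300/N percent as the approximate 95% upper limit. Dose unpolarized cells too, to show that the vector works.

Overlying positives may have been transduced in the sheet and pushed out afterward. Suspect this if dosing increases overlying cell numbers, early positives are integrated, and later washes contain green cells. Your day-four figure would then understate entry.

The evidence for the passenger artifact is qualitative and comes from another system, so let these controls decide what you claim.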